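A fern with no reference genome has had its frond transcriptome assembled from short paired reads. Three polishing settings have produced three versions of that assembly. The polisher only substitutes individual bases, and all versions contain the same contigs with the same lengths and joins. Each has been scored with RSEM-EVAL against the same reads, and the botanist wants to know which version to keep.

Reads are sampled from transcripts, so RSEM-EVAL scores how well contigs explain them, minus a size penalty. Redundant or chimeric contigs also explain reads. When structures differ, it can therefore favor bloated assemblies that TransRate ranks last, and you need both scores plus full-length and duplication counts. That tendency varies between labs, so test it when comparing assemblers.

Here, contig number, lengths and joins are fixed. Score differences therefore reflect how well the bases fit the reads, which is what polishing should improve. Keep the version with the highest, meaning least negative, score.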